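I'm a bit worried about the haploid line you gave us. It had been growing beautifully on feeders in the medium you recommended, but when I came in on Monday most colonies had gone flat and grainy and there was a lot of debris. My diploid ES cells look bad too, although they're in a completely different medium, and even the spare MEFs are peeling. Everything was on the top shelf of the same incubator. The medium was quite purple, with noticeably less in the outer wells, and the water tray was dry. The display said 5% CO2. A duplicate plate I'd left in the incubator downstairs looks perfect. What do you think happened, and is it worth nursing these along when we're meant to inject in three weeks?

It sounds as though the upstairs incubator lost CO2 and humidity over the weekend. Purple medium means it went alkaline, and evaporation concentrated the salts, which explains why three different cultures suffered while the downstairs plate is fine. The display can be wrong, particularly with a thermal conductivity sensor in a dry chamber.

I wouldn't nurse these along for injection, because survivors may look recovered yet carry abnormalities that cost you pups. Use the downstairs plate, and freeze several vials at its next split. Keep one damaged plate downstairs in fresh medium only until those vials are safe, and thaw new diploid cells and MEFs.

Three weeks should be enough. Check ploidy this week, sort the haploid fraction if needed, and check again a few days before injecting. Use feeders that weren't upstairs. If the duplicate falters, thaw an early vial straight away.

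Meanwhile, move everything out, check the cylinder, tubing and door seal, and refill the tray with sterile water. Let it equilibrate overnight, then measure CO2 and temperature independently and recalibrate. A dish of medium left overnight in each incubator makes a quick comparison, as purple upstairs alone means CO2 is still low. Keep your injection embryos out of it until it has held steady for several days, and add the tray to someone's Friday checks.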